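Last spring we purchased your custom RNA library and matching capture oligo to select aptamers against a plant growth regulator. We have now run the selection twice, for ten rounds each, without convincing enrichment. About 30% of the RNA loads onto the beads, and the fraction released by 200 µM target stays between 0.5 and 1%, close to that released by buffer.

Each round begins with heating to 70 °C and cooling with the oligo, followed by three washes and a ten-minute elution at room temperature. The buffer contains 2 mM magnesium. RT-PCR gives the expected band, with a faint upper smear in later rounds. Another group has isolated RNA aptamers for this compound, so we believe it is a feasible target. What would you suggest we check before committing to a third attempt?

The likeliest problem is that background release is swamping rare binders. Loading of 30% is workable, but after only three washes, each round may mainly recover RNA that leaks off unaided. Try six to ten washes, followed by a ten-minute buffer elution that you discard, keeping temperature and volume constant.

Next, check the target. Confirm that it is fresh and dissolved, and match pH and solvent between wash and elution. If solubility allows, start at 1 mM with 5 mM magnesium, then reduce both after enrichment. Compare the other group's buffer and affinity too, since an aptamer selected on immobilised target may not release a capture oligo.

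The upper smear suggests overamplification, which can bias the pool. Run a cycle titration each round and stop before it appears.

Before restarting, test your starting and round-ten pools side by side under the revised conditions, with and without target. If round ten shows specific release, continue from there. Sequencing saved rounds can also reveal rising families, and a known ligand such as paromomycin provides a useful control selection.

If both pools stay flat, restart with at least 1 nmol of fresh library. Should that fail, we would suggest a partially randomised library based on the published aptamer, or selection on immobilised target. The latter can also recover aptamers that fold the docking sequence into their own structure and so load poorly onto the capture beads.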